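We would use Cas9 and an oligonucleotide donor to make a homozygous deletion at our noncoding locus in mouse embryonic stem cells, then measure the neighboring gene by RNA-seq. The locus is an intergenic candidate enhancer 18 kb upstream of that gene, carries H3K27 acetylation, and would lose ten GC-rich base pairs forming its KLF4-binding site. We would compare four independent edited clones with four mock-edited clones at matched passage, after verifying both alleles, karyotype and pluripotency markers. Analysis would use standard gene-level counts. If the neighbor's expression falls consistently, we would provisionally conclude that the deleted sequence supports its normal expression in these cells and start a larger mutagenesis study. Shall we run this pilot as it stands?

I need to know what separates edited from mock clones apart from those ten bases. Cas9 can leave a larger deletion or a different lesion on the second chromosome, but both alleles are being verified. Aneuploidy, differentiation and time in culture could each shift expression, and these are covered by karyotype, pluripotency markers and matched passage. Clonal drift or a sporadic off-target edit is unlikely to lower this particular neighbor in four independent clones against four mocks.

Could the edit change how well the gene is counted? If the deletion lay within the transcript, it might affect alignment, amplification or RNA stability. It is intergenic and 18 kb upstream, though, so the counted exons are unchanged. Its GC content has no bearing on those reads, and any local enhancer RNA falls outside the gene's counts. I can treat the readout as equivalent in both groups.

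Next I wonder whether the deletion does more than remove KLF4 binding. It could disrupt an overlapping motif, create a new one at the junction or alter spacing, although ten bases is about one helical turn and largely preserves the orientation of flanking sites. These possibilities would matter for a claim that KLF4 is responsible. The proposed claim is provisional and concerns only the sequence, and the larger mutagenesis study is the right way to separate those mechanisms.

Redundant enhancers or clone-to-clone noise could hide a modest effect, so I would not read a null result as proof that the site is inert. That does not weaken the decision at hand, which rests on seeing a consistent fall.

Such a fall would justify both the provisional conclusion and the follow-up. I would run the pilot as it stands.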